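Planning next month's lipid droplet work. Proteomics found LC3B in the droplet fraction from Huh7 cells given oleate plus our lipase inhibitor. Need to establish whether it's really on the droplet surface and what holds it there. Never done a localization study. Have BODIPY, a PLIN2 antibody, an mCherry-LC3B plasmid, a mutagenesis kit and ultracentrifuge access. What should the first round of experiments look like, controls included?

Start by imaging endogenous LC3B, then use mutants and washed droplets to ask what holds it. Droplet fractions readily pick up ER and autophagic membranes.

1. Compare vehicle, oleate (200 µM on BSA, overnight), inhibitor and both. Fix in 4% paraformaldehyde, permeabilize with 0.05% saponin to preserve droplet proteins, and stain with BODIPY, anti-PLIN2 and a knockdown-validated LC3B antibody. Include single-color and no-primary controls.

2. Take confocal stacks and score LC3B rings coinciding with PLIN2 in about 30 cells per condition across three experiments. Adjacent dots suggest autophagosomes.

3. At low, matched expression, compare mCherry alone, wild type, G120A (no lipidation), F52A/L53A (impaired receptor binding) and the combined mutant. Loss with only the docking mutations suggests a protein partner. Loss with G120A may mean lipid anchoring, or possibly competition from endogenous lipidated LC3. Before deciding, repeat with and without treatment in ATG5 or ATG7 knockouts confirmed to lack LC3-II. If wild type and G120A both reach droplets there, lipidation is dispensable.

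4. Float droplets through sucrose at about 100,000 g for an hour, then refloat after buffer, 1 M NaCl or 0.1 M sodium carbonate washes. Blot for LC3B, PLIN2, calnexin, LAMP1 and GAPDH, delipidating with cold acetone first to prevent smearing. Carbonate-resistant LC3-II supports lipid anchoring.

Confocal imaging can't distinguish the droplet surface from a tightly wrapped membrane, so book immunogold EM if you see rings.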